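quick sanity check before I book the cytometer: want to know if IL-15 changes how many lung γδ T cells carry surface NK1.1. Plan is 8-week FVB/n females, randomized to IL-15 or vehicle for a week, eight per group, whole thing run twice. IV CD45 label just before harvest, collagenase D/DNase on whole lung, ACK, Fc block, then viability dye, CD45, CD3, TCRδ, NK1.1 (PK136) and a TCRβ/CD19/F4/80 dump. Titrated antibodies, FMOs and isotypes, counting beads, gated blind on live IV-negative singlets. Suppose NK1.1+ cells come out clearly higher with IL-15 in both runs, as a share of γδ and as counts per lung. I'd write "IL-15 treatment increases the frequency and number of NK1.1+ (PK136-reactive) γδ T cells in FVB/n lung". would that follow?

The first thing to check is the strain, since NK1.1 staining is mostly done in C57BL/6 mice and depends on which NKR-P1 alleles are present. BALB/c and several other common strains don't stain with PK136 at all. FVB/n is a reactive strain, though, so you should have a real signal. The subtlety is that PK136 can recognize inhibitory NKR-P1B as well as activating NKR-P1C in Swiss-derived backgrounds. That would matter if you named the receptor or inferred its function, but "PK136-reactive" claims neither.

Next is contamination of the gate, because IL-15 expands NK cells and some NK1.1-bearing αβ T cells. Requiring both CD3 and TCRδ, dumping TCRβ and gating singlets should keep those out. PK136 is a mouse IgG2a, so Fc receptor binding on activated cells is also conceivable, but Fc block, the F4/80 dump and isotypes make that an unlikely explanation for a clear increase.

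IL-15 could also raise circulating cell numbers, and the lung holds a lot of blood. Your IV label deals with that by excluding cells exposed to the circulation at harvest. Digestion could clip epitopes or recover cells unevenly, but collagenase D is relatively gentle and both groups get the same treatment. A general difference in recovery would shift counts without readily shifting the NK1.1+ share. Conversely, loss of NK1.1-negative cells could raise the share without raising the count. Seeing both rise answers those two concerns well.

The experiment won't tell you whether existing positive cells divided, survived better or were recruited, or whether negative cells switched the marker on. Nor will it show that IL-15 acts directly on γδ cells. Your sentence only describes the effect of treatment, so it holds under any of those mechanisms.

Yes, the conclusion would follow, and I'd book the cytometer and go ahead as planned. With a clear rise in both measures in both runs, I'm confident that the risk of a misleading result is low, and I'd keep your wording.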